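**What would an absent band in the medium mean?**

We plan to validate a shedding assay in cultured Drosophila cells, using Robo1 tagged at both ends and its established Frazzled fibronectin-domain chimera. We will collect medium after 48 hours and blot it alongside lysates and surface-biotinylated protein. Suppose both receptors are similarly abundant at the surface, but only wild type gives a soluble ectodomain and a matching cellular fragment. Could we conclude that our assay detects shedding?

**Best answer**

Most people would first ask whether the chimera simply fails to reach the membrane, but your surface measurement answers that.

The subtler issue is using a large substitution to remove one activity. Such changes can disrupt other functions housed in the same region, whose loss is then assigned to the intended one. This becomes a real problem when the design is carried over to Robo3. In cultured cells, that chimera goes on being cleaved and stops detectably binding RPTP69d, which normally increases its surface level.

You are using Robo1, the receptor that this swap is known to make uncleavable, and you are reading cleavage itself. The failure in Robo3 doesn't undermine that use. So yes, complementary fragments that both disappear with the chimera support your conclusion. Go ahead with it as your negative control.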